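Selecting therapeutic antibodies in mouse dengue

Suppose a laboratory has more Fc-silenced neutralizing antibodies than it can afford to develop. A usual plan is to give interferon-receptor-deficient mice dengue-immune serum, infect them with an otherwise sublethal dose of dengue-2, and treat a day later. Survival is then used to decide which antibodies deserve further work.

The verdict depends partly on the serum. Some antibodies that fail against one mouse serum protect against a human serum, although how widely this extends across donors is unknown. Lethal infection with virus alone is no substitute, because the treatment failures vanish there.

Compare sera in culture before eliminating candidates. Titrate the mouse serum and two or three human sera on K562 cells, ideally choosing sera against a single heterologous serotype. Test each candidate at 1,000 ng/mL against every peak enhancing dilution and its threefold neighbours, including a strong candidate and a nonbinding control. A working definition of success is infection below about half that with serum alone.

Retain a candidate that succeeds anywhere the control fails. Demote one that never succeeds although the strong candidate does. Rank by suppression together with neutralization: suppression follows protection more closely than avidity does, but has not been shown to beat neutralization.

Finally, confirm in mice with both kinds of serum. Advance antibodies that protect against both, and hold those with divided outcomes in reserve.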